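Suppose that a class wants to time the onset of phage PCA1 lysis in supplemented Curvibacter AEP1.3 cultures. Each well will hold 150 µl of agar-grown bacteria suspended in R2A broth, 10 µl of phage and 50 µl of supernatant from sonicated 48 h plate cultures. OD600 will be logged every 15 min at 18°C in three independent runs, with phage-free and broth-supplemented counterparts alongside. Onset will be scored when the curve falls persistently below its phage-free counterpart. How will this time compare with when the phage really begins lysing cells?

Optical density follows the whole population, so the first bursts are hidden until enough cells have been lost to open a gap larger than the variation between wells. The supernatant might itself depress growth, but the phage-free counterpart receives it too, so that effect cannot be scored as lysis. The broth-supplemented wells will show any such reaction separately.

The scored time should therefore be somewhat later than the true start of lysis. Sampling adds up to 15 minutes, and the wait for a visible gap may add considerably more if few cells are infected initially. The class should report it as the onset of detectable lysis, with the range across the three runs.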